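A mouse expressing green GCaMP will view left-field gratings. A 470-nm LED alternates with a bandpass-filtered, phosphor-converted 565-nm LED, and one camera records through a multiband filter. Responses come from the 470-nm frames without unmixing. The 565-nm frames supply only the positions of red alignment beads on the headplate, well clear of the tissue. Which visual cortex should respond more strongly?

**Model answer.** Red bleed-through into the green measurement is no concern, because the beads lie outside the tissue.

The camera does accept both colours in every frame, and unwanted light misleads whenever it is counted as the target's. An unwashed enzyme probe, for instance, glows while intact and so exaggerates activation. Here, the 565-nm LED's secondary peak near 425 nm may pass its filter and excite GCaMP. A 450-nm excitation longpass would be needed before interpreting red cortical intensities or using them for unmixing.

However, those pixels are never used. A glowing cortex cannot shift distant beads, and nothing is subtracted from the green frames. Record as planned, and expect the stronger response in the right visual cortex.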